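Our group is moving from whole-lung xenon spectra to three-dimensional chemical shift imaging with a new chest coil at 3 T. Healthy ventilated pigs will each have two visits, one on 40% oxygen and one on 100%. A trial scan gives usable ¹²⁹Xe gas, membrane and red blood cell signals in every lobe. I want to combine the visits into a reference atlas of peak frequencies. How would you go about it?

Each voxel's spectrum arises as inhaled xenon dissolves in tissue and plasma and enters red cells, where its frequency depends on oxygenation. In human blood that frequency increases with saturation, which makes two fully saturated visits look safe to pool. In pigs it decreases, apparently even beyond arterial saturation. Your visits could differ by about 2 ppm, and their average would represent neither.

Index the atlas by arterial oxygen pressure instead. Randomize visit order, allow about 20 minutes on the assigned gas, and take an arterial sample immediately before imaging. Match inflation and avoid prior gadolinium. Initialize voxel fits from your pooled pig spectrum, as human constraints may exclude the peak.

Then regress red cell shift on pressure within matching lobes, adding an intermediate oxygen setting to examine curvature. Anticipate roughly 209 ppm on 40% and 207 ppm on 100%. Those values are tentative, so also map the distance to the membrane peak. It should contract while the membrane stays near 197 ppm. The atlas will describe healthy pigs only, and it will not be a validated map of local oxygen.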